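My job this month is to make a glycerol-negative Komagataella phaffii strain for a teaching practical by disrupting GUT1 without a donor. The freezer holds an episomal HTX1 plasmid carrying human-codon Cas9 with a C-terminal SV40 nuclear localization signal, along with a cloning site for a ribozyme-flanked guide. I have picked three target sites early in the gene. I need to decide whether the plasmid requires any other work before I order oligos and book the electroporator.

Is the localization signal a concern here? It would be if the nuclease were MAD7, which usually edits poorly in this yeast with SV40. In that case I would use the host's Set7 signal together with a coding sequence validated alongside it. But this plasmid encodes Cas9, and human codons plus SV40 is an established, effective combination for Cas9 in K. phaffii. I have no reason to rebuild it. I will clone the three guides, transform, patch colonies onto glucose and glycerol, and sequence several that grow poorly on glycerol.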